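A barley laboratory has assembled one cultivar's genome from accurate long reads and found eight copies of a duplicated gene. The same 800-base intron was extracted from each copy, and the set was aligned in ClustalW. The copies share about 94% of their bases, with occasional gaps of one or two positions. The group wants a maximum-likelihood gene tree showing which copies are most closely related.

The columns were chosen by ClustalW, and accurate reads cannot guarantee that they are homologous. Gene copies accumulate indels just as species do, so the same reasoning applies.

Suppose two copies independently gain a base at nearby positions. Their true alignment needs two gapped columns. The aligner can often improve its score by stacking both bases in one, accepting a mismatch or two. An indel likelihood that permits one insertion per column must now infer a shared gain, either grouping those copies or inventing deletions in others.

If gaps are instead treated as unknown, each gapped tip receives a conditional likelihood of 1 for all four bases. Misplaced bases still do harm, but the false gap pattern casts no vote. Even at 94% identity, this protection can slightly outweigh the real information discarded.

Therefore, infer the relationships with gaps as missing data. Use the indel model if relative branch lengths become the goal, since its advantage there can persist. The topological margin is thinly established, and you can check it by simulating similar copies, realigning them, and scoring both treatments.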